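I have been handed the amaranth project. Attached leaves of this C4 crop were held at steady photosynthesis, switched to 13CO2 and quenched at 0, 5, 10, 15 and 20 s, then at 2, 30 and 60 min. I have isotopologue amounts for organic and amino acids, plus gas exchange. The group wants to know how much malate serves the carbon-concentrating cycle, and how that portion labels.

These data arise from grinding up a whole leaf, which probably mixes three kinds of malate. The photosynthetic pool labels in seconds, other malate labels over minutes, and stores barely label. If I take 100 minus the final unlabelled percentage (m0), I count the first two together, so even a flat plateau is only an upper bound. Aspartate shares malate's oxaloacetate precursor and is nearly all active, so I can use it as a clock.

First I will confirm that aspartate m0 falls in one phase, to below roughly 10–20% by two minutes. Then I will plot malate m0 (%) against aspartate m0 (%), one point per sample, and fit y = a + bx to 0–20 s only. That window matters most, since later points probably bring in slower pools. I will inspect the residuals for curvature.

The active percentage is 100 − a, which I will report with its confidence interval. With total malate T, the active amount is T × (100 − a)/100. For its labelling pattern, I subtract T × a/100 from the m0 amount, keep m1–m4 unchanged and recalculate percentages.

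Corrected m0 should approach zero around two minutes, and m1 should peak near 75–90%. Later negative values are expected and are not photosynthetic kinetics. Early agreement with aspartate is built in, so it proves nothing. The summed 0–5 s slopes of malate and aspartate m1 amounts should at least match net assimilation, though that tests only the labelling.

I will underestimate if active malate turns over more slowly than aspartate, and overestimate if much aspartate is inactive. The approach comes from grasses, lacks independent confirmation, and may not suit amaranth, especially as labs' results are mixed. The plateau could be more than double my estimate or barely above it, so I will calculate both.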